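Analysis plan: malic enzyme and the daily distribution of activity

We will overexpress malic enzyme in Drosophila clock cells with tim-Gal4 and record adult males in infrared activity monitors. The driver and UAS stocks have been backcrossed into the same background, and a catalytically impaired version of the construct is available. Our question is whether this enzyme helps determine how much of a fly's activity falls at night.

The primary comparison will be against UAS-lacZ and UAS-luciferase, each driven by tim-Gal4. Even unrelated proteins expressed with this driver can shift day/night activity while period and rhythm strength stay normal. Parental controls make no Gal4-driven protein, so they cannot reveal this.

We will record nine genotypes together: the enzyme, mutant, lacZ and luciferase lines, each with and without the driver, plus the outcrossed driver. Background, copy number and, where possible, vector and insertion site will match. About 32 males per genotype will spend five days in light-dark and at least four in darkness.

Each fly's index will be (D − N)/(D + N), using mean day and night activity. We will run ANOVA with Tukey's test separately for each lighting condition and inspect D and N individually.

We will claim specificity only if the enzyme differs consistently from both unrelated proteins and its parental controls, beyond any differences among UAS-only lines. Claiming catalysis additionally requires a difference from the mutant at comparable protein levels. If unrelated proteins reproduce the shift, we will report no evidence of a specific effect.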